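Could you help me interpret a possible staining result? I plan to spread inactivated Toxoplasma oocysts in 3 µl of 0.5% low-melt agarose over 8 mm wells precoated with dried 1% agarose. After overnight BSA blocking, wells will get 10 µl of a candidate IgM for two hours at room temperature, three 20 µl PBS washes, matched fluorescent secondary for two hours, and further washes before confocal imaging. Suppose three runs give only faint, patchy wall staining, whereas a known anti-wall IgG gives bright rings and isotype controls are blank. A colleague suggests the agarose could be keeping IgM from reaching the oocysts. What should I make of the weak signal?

IgM is larger than IgG, so the bright IgG control does not by itself prove equal access. However, 3 µl over an 8 mm well forms a layer only about 60 µm thick. Pores in 0.5% agarose are roughly hundreds of nanometres wide, against about 30 nm for IgM. At a rough diffusion coefficient of 20 µm² per second, IgM crosses that layer in a few minutes. Transport would need to be tens of times slower to matter over two hours, and the precoat lies beneath the oocysts.

The antibodies also differ in concentration, epitope and secondary reagent, none of which cancels in a brightness comparison. A dilute IgM or weak anti-IgM secondary could reduce the signal considerably, although uniform dimness would be more natural than patchiness. Titrating the primary and checking the secondary on a spot of IgM would address this. The blank isotype controls argue against autofluorescence or general stickiness.

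Agarose exclusion is therefore an unlikely explanation. The best reading is that this IgM binds the inactivated oocyst wall weakly under these conditions, perhaps because its epitope is sparse, masked or altered by inactivation. The embedding method need not change.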